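Crossing two yeast mutants is supposed to reveal whether one defect worsens or relieves another. I read today that one mutant cell-cycle protein reportedly worsens problems in finishing mitosis when tagged, yet relieves them when untagged. Nobody knows why. My general note is that a genetic interaction belongs to the whole construct, including pieces added for convenience.

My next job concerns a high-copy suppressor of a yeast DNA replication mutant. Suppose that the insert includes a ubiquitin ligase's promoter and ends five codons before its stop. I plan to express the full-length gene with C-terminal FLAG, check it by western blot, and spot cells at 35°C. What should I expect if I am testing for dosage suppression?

I would again be judging a protein only through appended versions, whose contacts may differ from its own. FLAG corresponds to the cell-cycle protein's tag, and the library clone has a less obvious equivalent, translated from the vector. Growth with FLAG would be unsurprising, but could credit normal ligase with an ability it lacks, however good the blot.

Junction tails can suppress, and unrelated tags can imitate them, so I need an unaltered end. I will sequence both junctions and translate to the first stop. Then I will put the full-length, untagged gene, with native promoter and 3′ UTR, in the same vector and plate it with both constructs and empty vector. Only comparable rescue by that plasmid will count as dosage suppression.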